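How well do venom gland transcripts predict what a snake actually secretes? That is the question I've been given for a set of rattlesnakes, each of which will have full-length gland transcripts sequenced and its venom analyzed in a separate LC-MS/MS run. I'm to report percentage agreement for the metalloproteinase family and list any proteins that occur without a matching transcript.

Normally I'd accept two unique peptides as detection, but venom metalloproteinases can pass that test in animals without the gene. I could end up reporting false cases of protein without transcript.

Instead, I'll line up each protein's peptides across venoms and compare their counts and coverage, scoring only unshared sequence detected somewhere in the set. Near-full coverage with high counts earns a presence call, while scattered traces suggest absence without excluding slight expression. I'll calculate agreement from those calls and take the remaining mismatches to genomic or antibody checks.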